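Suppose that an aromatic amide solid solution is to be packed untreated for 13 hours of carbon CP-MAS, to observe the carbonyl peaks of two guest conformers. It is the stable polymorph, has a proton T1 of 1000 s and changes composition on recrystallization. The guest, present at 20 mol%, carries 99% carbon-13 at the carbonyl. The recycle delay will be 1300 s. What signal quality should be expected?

A minority component is being measured with very few repetitions, in this case 36. Slow recovery defeats such experiments when each repetition supplies too little signal. At natural abundance, this job can require around 36,000 scans, which dry milling with 1.6 mol% CuCl2 makes practical by lowering T1 to about 1 s.

The peaks wanted here, however, are strong. Enrichment from 1.1% to 99% multiplies their intensity by 90, whereas taking a thousand times fewer scans divides signal-to-noise by only about 32. The planned run should therefore give nearly three times the signal-to-noise of 36,000 scans on unlabelled material, and the guest carbonyl will have over twenty times the area of the host's.

Expect prominent guest carbonyl signals. Pack the powder as it is, keep the 1300 s delay and collect the 36 scans.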